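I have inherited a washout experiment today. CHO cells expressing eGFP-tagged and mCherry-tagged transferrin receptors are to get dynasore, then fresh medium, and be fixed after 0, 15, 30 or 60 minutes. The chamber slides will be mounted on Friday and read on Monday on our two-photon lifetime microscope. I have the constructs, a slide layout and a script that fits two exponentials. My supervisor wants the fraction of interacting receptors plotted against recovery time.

The script will call any fast decay an interaction, so I need to ask what else could produce one. Dynasore could. It emits green and red, can stay through fixative, detergent, borohydride and rinsing, and spreads into mountant. That can make 2 ns eGFP look more like 0.7 ns. Drug gradually washing out would then give me a convincing recovery curve.

Would a donor-only chamber at each time solve it? No, because expression and quenching change the proportion of light that comes from the drug. I have little evidence to go on, and none for two-photon excitation, so blanks come first.

1. I will carry empty chambers, untransfected cells and donor-only cells through to mounting, with drug or vehicle, at each washout time. They get the same weekend wait and microscope settings.
2. I will open both channels before any masking or subtraction, looking for light between cells, and compare donor-only lifetimes.
3. I will divide the extra counts in treated untransfected cells by total counts in expressing cells to get f. The intensity-weighted lifetime should be near (1 − f)τcell + fτdrug. Just 15% of photons at 0.7 ns would fake about 10% FRET, and I need a bias well under my expected change.
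4. Clean blanks mean no correction. Otherwise I will test another reversible inhibitor, since knockdown would not suit a washout. I would trust longer washing or fitting a measured background decay only if it recovered the vehicle donor-only lifetime. Anything swamped by drug gets recorded as unmeasurable.
5. Every row of chambers gets a donor-only control in case baselines differ. Then E = 1 − τDA/τD, using that row's lifetimes with and without acceptor.
6. If we can fit an analyser, I will record parallel and perpendicular acceptor emission under polarised donor excitation. Anisotropy is r = (Ipar − G·Iperp)/(Ipar + 2G·Iperp), with G balancing detection efficiency. I only want its direction: falling with lifetime supports FRET, while climbing suggests immobilised dye.

Lastly, I must check that receptor uptake is actually blocked at time zero, since vesicles can still form under dynasore.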